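# Separate inserts do not guarantee separate cells in long co-cultures

When a living engineered tissue shares a well with another specimen for weeks, that specimen can end up covered in cells despite having its own insert. With a collagen-based human skin model and nematode larvae in side-by-side standing inserts, cells turn up in the larval insert and embed living larvae in cells and matrix. This can be visible as early as three weeks, and it appears not to harm the larvae.

The usual assumption is that fine-pored membranes let only dissolved factors travel, so any effect must be contact-independent. Once cells reach the recipient, that inference fails. Soluble factors might still be responsible, but the layout no longer shows it. Bulk measurements such as total DNA or collagen also count incoming material, so new cells and matrix cannot automatically be credited to the recipient.

The likely explanation is that fibroblasts migrate from the tissue, although cells could instead be carried in during handling or with the specimen and then grow in place. The route is unknown, so do not count on smaller pores to solve the problem.

How often crossover occurs, whether it changes outcomes, and whether it extends to other tissues, recipients or insert designs aren't established. Results also differ between labs, so check your own setup whenever a conclusion depends on separation.

To check, give the source tissue's cells a stable marker unique to them, such as a genetic label. Culture some recipients beside that tissue and others in separate wells beside cell-free gel, with identical handling for the full duration, and then image them for the marker. Marked cells on the recipients beside the tissue mean that separation failed.

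If cells cross and you need to test for a soluble effect, the first thing to try is giving separately housed recipients filtered medium from the tissue. This excludes the tissue's cells whatever their route, but it loses two-way signalling and may lose unstable factors.

Separate inserts remain fine if you only need to know whether co-culture has an effect. For co-cultures lasting weeks, treat separation as unverified by default, even when the recipient looks healthy. Until you have checked, report the result as an effect of co-culture with contact not excluded, and do not attribute new cells or matrix to the recipient.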